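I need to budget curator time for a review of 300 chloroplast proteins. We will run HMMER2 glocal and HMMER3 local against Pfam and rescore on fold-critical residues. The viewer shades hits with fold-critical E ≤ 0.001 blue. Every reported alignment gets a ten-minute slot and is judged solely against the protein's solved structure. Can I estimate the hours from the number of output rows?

One threshold across two differently filtered outputs makes me pause, because a choosier search can leave more impressive errors. HMMER3's wrong hits do look more significant than HMMER2's after rescoring, probably partly for that reason. To reject errors at matching rates, I would need separate cutoffs, with HMMER3's some 100 to 1,000 times stricter.

But that could affect my budget only if the threshold controlled what gets reviewed. A larger share of HMMER3's errors may well turn blue, yet every row gets its slot whatever its colour. I'll count the reported alignments, divide by six, and book that many hours.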